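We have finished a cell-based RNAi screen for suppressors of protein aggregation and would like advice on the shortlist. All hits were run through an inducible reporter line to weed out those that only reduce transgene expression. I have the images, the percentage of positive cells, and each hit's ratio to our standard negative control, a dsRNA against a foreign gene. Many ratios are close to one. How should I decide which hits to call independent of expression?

Validate your negative control before accepting any of those ratios. A foreign-gene dsRNA can silence a host gene and depress the reporter, in which case a hit scoring one depresses it just as much. Consistent replicates cannot expose an error they all share.

Plate the control beside untreated cells and an unrelated control dsRNA, preferably one with no 19-nucleotide host matches on either strand. Induce everything alike. Measure intensity per cell, since dimmed cells can still count as positive. From independent experiments, estimate each control's ratio to untreated cells with a confidence interval.

If all three agree well within your tolerance, keep your ratios. If both dsRNAs fall equally, suspect a general treatment effect and retain a dose-matched baseline. If only yours falls, provisionally multiply each hit's ratio by the control-to-untreated ratio for the same readout. Then retest survivors against the clean control in both the reporter and aggregation lines.

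Evidence for this bias is thin and its typical size is unknown, so let your own plate decide whether correction is needed.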